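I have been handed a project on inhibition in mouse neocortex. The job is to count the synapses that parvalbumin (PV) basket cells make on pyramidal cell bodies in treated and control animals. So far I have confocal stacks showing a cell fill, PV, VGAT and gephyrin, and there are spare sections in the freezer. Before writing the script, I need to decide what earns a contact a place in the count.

I should define synapses by PV, VGAT and GABA-A receptor α1 between bouton and soma, then score gephyrin separately. That means staining the spare sections and setting distance limits against shifted-channel controls. Roughly a fifth to a third of real somatic inhibitory synapses lack detectable gephyrin, as can over half of confocal PV appositions, some of them bystanders. Requiring it would shrink my counts and favour large boutons, and a treatment that lowered gephyrin would resemble synapse loss. Findings differ between labs, so I will check some negative contacts by array tomography.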